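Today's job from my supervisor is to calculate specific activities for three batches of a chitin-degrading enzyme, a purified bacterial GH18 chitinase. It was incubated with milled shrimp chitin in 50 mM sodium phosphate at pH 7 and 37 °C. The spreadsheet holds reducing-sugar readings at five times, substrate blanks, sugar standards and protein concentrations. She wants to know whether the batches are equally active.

Chitin and phosphate together make me pause, because chitin is also a substrate for lytic polysaccharide monooxygenases. Those enzymes need their copper reduced before they can use peroxide. In some of them, phosphate makes that step around ten times slower and brings on early inactivation. The slow step costs product only when repeated reduction cannot keep up, so for such an enzyme I would compare phosphate with MOPS for reduction, starting rate and lifetime individually.

This protein is a GH18 chitinase, a hydrolase. It has no catalytic copper and uses neither reductant nor peroxide, so that mechanism cannot operate. Phosphate is an ordinary choice for this assay, and I can use the data as they stand.

My next steps are to subtract the blanks, convert absorbance to micromoles of reducing sugar, and fit a line over the interval where release is linear. Dividing each slope in micromoles per minute by milligrams of protein gives units per milligram. I will report the three values with their uncertainties and the assay conditions.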